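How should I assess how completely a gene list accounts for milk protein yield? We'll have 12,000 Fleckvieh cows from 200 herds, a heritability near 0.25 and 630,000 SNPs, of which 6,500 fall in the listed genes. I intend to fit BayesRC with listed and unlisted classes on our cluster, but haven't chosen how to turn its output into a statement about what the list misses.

Best answer: Any such statement depends on tracing weak signals to one side of a boundary, with correlated predictors on both sides and almost all of them on one. Where the evidence for each assignment is poor, sheer numbers can pull signal across. Your unlisted SNPs outnumber the listed ones almost a hundred to one, and many share haplotypes with them. Reading the output directly could therefore exaggerate what the list misses.

BayesRC can populate the unlisted class when the list misses nothing at all. For some 4,000 causal variants, the spill may be a few hundred effects or two to three thousand, mostly very small. Those figures aren't correction factors, and outside effects may also be real. Switching to variance doesn't escape the problem, since severe leakage can carry about a fifth to a third of it across.

Start by averaging counts for each class and component over several independent chains. Next, create phenotypes with known causes from your own 12,000 genotypes, at heritability 0.25. Begin with a list that misses nothing, then relocate increasing fractions of the causal variants to unlisted SNPs, refitting replicates with the same classes. Your answer is the full range of missed fractions that reproduce the real table. If that range includes zero, say that the counts can't show that anything was missed, although they don't prove the list complete.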